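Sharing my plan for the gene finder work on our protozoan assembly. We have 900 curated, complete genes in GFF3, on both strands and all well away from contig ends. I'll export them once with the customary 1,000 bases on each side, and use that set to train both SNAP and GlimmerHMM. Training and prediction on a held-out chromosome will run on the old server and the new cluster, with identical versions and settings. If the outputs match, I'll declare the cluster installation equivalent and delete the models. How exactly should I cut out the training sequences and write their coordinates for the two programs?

In a compact protozoan genome, 1,000-base flanks may contain neighbouring genes, which would contaminate the noncoding training signal. That could matter for annotation, but these models will only be compared and deleted. Both machines receive the same imperfection, so there is no reason to trim the flanks. Contig ends pose no problem for these genes, and strand conventions can be handled by orienting every gene forwards. The customary export should serve.

For each gene, take one transcript and let L and R be its lowest and highest coding coordinates, including the stop codon. Extract S = L minus 1000 through E = R plus 1000, inclusive, retaining introns, as one uniquely named FASTA record. For a plus-strand gene, genomic position x becomes x minus S plus 1. For a minus-strand gene, reverse complement the record and convert x to E minus x plus 1. List coding exons in ascending local order, with the smaller coordinate first. Coordinates are then one-based and inclusive, and every start codon begins at 1001.

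For SNAP, write ZFF with a header consisting of ">" and the record name, followed by one line per exon giving label, start, end and gene name. Use Einit, Exon and Eterm for first, internal and last exons, or Esngl for a single-exon gene, and keep records in FASTA order. For GlimmerHMM, use the same FASTA with an exon file giving record name, start and end on each line, with a blank line between genes.

Go ahead as planned, copying that single export to both machines. Matching, nonempty predictions will be good evidence that the installations are equivalent for this workflow.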